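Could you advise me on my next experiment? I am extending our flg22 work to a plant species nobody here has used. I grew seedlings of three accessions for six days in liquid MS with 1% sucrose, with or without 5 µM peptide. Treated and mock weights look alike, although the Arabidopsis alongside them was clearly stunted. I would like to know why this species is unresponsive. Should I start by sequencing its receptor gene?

Hold off on sequencing until you have tried leaving out the sugar. Sucrose at 1% can conceal growth inhibition in poppy while Arabidopsis goes on responding, so your control vouches for the peptide alone. Support for this effect is narrow, and your species needs its own check.

Give each accession four treatments: water and 5 µM flg22, each with and without 1% sucrose. Use eight or more seedlings per treatment, match MS strength and medium replacement throughout, and weigh on day six. Then do an independent repeat.

Work out 100 × (1 − mean treated weight / mean mock weight), always using the mock from the same accession, medium and experiment. The effect may be modest, as poppy ends up only about a quarter lighter.

If inhibition appears reliably without sucrose and the mocks stay healthy, adopt that medium and describe your earlier negative as medium-dependent. If neither medium reveals anything, measure reactive oxygen with luminol on leaf discs or Amplex Red on roots before concluding that perception is missing.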